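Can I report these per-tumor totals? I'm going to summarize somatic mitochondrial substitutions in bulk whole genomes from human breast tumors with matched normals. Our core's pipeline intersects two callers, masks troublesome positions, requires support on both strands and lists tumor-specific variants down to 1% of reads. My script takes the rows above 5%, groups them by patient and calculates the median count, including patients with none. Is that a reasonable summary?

Yes. Overcounting becomes a concern in bulk tumor genomes when calls at 1–5% heteroplasmy enter the totals, since that range can carry an excess of T>G substitutions even after careful filtering. Your script selects only rows above 5%, which is the usual threshold for routine counting and gives the expected mitochondrial spectrum. The lower calls in the core's file contribute nothing to your median. Run the script as written, and describe the result as the median number of somatic mitochondrial substitutions above 5% heteroplasmy per tumor.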